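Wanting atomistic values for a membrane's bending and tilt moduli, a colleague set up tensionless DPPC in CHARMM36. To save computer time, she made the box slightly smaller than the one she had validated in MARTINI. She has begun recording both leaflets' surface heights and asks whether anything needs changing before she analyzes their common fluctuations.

Shrinking was the wrong direction. Leaflet coupling ends near qd = 0.82 nm⁻¹ in CHARMM36, roughly 25% below MARTINI's 1.1, so equivalent coverage takes nearly twice the lipids. For precision nearing 5%, she should use about 1,800 and sample much longer. She should fit the cross-spectrum of leaflet heights as C(q) = [kT/(L²q⁴)](1/κ + q²/κθ)[1 − (q/qd)⁴], where L is the box width, adjusting both moduli and qd. Because evidence for this size is limited, she must confirm that more than three distinct nonzero wavevector magnitudes remain below her fitted 0.9qd.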